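A neuroscientist using the Aldh1l1-CreERT2 mouse would reasonably assume that any effect of deleting a gene arose in astrocytes, the cells for which the line is known. Schwann cells in the tongue also express Aldh1l1, however, so changes originating in peripheral nerves can be attributed to the wrong glia.

An immunologist selecting innate lymphoid cells with a Rorc reporter faces a related risk. T cells with little surface receptor enter the same gate, and their cytokines may be recorded as innate products. In each case, the named population inherits another's properties.

**Worked case**

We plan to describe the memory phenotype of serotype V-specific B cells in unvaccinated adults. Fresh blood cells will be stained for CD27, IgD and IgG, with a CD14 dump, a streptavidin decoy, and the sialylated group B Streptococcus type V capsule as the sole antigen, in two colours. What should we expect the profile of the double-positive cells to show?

A single criterion chooses the cells to be described. If several populations satisfy it, the description becomes their weighted average.

Capsule binding stands in for the driver or reporter. The uninvited cells are B cells that probably bind through Siglecs, a family of sialic acid receptors, and none of the planned gates removes them. Expect too many cells, with a profile pulled towards that of the extra binders. Whether this looks more naive or more memory-like cannot be deduced, but either could mislead us about previous exposure.

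To obtain a cleaner profile, treat the cells with anti-Siglec-9 at 10 µg/mL between surface staining and multimer staining. Add at least one other serotype in a different colour pair, since cross-binding is invisible with one antigen. Compare blocked and unblocked portions, looking for fewer cross-reactive cells after blocking. Then read CD27, IgD and IgG only on blocked cells that carry both type V colours and no other probe colour.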